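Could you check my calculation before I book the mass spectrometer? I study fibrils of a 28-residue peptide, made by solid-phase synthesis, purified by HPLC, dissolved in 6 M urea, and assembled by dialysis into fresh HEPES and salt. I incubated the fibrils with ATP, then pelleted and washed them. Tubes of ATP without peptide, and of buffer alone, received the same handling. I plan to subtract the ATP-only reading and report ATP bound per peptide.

Your subtraction is the right one. An ATP-only blank falls short when the material brings its own nucleotide into the assay, as protein made in cells can do even after urea treatment and dialysis. That calls for a separate extraction of protein given no ATP. Your peptide was chemically synthesized and met no nucleotide until the incubation, so there is no host contribution to correct.

Go ahead and measure the peptide recovered in each pellet, then extract with 80% methanol containing labeled internal standards. Calibrate in a nucleotide-free matrix, and run solvent injections before low samples to exclude instrument carryover. Your buffer tubes will reveal contaminated reagents. If you also report ADP, resolve it from ATP on the column, since ATP fragments to ADP in the source.

Calculate occupancy as (moles of ATP with fibrils − moles in the ATP-only tube)/moles of recovered peptide, and compare it with the scatter among replicates. Present it as a lower bound, because washing releases some bound ATP. If the complex dissociates rapidly, use an equilibrium binding assay.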